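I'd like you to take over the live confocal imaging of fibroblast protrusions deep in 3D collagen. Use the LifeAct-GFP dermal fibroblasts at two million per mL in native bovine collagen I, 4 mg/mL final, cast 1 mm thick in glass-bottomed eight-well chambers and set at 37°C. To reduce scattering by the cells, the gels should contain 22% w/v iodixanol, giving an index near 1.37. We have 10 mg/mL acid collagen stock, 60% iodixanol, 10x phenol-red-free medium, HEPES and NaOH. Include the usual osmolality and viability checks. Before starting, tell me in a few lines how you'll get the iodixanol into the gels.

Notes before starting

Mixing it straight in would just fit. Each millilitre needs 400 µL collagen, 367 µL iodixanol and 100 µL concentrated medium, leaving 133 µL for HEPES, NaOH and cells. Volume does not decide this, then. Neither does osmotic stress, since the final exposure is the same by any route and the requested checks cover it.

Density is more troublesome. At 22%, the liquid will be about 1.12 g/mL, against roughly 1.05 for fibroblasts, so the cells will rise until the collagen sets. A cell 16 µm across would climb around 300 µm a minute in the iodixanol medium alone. Viscous collagen would slow that, but only setting would stop it, and can I assume this mixture sets? Native collagen gels by assembling into fibrils through weak interactions, which so much added solute might disturb. I can't work out the direction or size of that effect. There is limited experimental evidence with bovine collagen that even about 3% iodixanol can keep it liquid at 37°C, so premixing risks giving me no gel at all.

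At about 1.5 kDa, iodixanol should diffuse through a millimetre of set gel in an hour or two. My reply will read: "I'll set the cell-laden collagen at 37°C without iodixanol, since it can prevent gelation and float the cells. I'll then soak it in with three two-hour changes of four gel volumes of isotonic 22% medium, and image in that medium. Alongside the osmolality and viability checks, I'll tilt a soaked cell-free gel to confirm that it stays intact for the imaging period."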